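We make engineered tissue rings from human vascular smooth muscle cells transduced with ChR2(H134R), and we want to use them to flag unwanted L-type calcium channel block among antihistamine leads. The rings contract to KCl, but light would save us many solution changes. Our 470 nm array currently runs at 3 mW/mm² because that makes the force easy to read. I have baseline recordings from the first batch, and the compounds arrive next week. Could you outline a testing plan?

Before testing any leads, record light-response curves with and without saturating nifedipine, and find where it abolishes contraction. At your present setting, even complete L-type block might remove only a small part of the force, so you could wrongly clear an active compound. Bright light apparently lets calcium enter through ChR2 itself. That explanation rests on pharmacology in mouse arteries, and your own curves must supply the limit for engineered tissue.

1. Measure irradiance at the rings. Make sure the array is steady down to 0.01 mW/mm², using neutral density filters if needed.
2. Cover roughly 0.01 to 7 mW/mm², placing most points under 0.2. Allow about seven minutes of continuous light per point, checking that force has leveled off.
3. Repeat in 1 µM nifedipine, and verify that this almost eliminates the KCl response.
4. Fit both datasets to T = Tmax/[1 + (EL50/I)^s]. Here T is tension, Tmax its maximum, I irradiance, EL50 the half-maximal irradiance, and s the slope.
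5. Compute 1 − T(nifedipine)/T(control) along the curves. The brightest setting that still gives about 0.95 is your upper limit. Operate beneath it, even though the signal will shrink.
6. If you want to exceed 0.1 mW/mm², first show that intracellular pH holds steady throughout an exposure. ChR2 passes protons and can make cells more alkaline. Untransduced rings will reveal neither this effect nor the calcium bypass.
7. Test the leads on fresh rings, with nifedipine in every run. Turn the light down if appreciable force survives that control.

Check that blue light does not inactivate your compounds, and follow up any flags with calcium current recordings, since other mechanisms can reduce force. Recalibrate whenever the cell line, ChR2 expression, or optics change.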